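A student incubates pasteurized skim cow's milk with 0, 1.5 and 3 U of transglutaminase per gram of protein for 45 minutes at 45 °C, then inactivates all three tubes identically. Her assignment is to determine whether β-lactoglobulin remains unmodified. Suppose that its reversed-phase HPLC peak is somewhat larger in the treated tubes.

**Why might the peak grow?** The enzyme cannot produce β-lactoglobulin, so growth beyond repeatability means something else contributes, probably cross-linked protein eluting at the same time.

**Would an unchanged peak prove survival?** It would not, because signal gained from overlapping products can offset signal lost from the monomer.

**How can she find out?** She should run all three samples on non-reducing SDS-PAGE with milk protein standards. If the β-lactoglobulin monomer band weakens with increasing dose, the protein is being modified. Without such an independent separation, its survival remains unconfirmed.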